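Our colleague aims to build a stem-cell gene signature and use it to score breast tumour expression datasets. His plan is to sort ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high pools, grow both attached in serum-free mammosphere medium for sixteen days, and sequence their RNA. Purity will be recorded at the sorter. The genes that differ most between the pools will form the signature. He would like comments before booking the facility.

Change the planned expansion medium to complete medium with 10% serum. Attached HMLER fractions hold their phenotypes in it for approximately a month. In mammosphere medium, they don't last as separate populations for even his sixteen days: the non-stem pool dies, and epithelial CD24-high cells turn up in the stem-like pool within two weeks. He would lose his reference sample and sequence a mixture, and every tumour score would inherit the error. Purity at the sorter cannot vouch for purity at harvest.

The evidence comes from limited work in one line, and laboratories don't all see the same thing. Before paying for libraries, he should culture both pools attached in each medium for 14 days and compare survival, cell shape and CD44/CD24 profiles with those just after sorting. He is looking for a healthy mesenchymal CD24-low pool and a healthy epithelial CD24-high pool. He should also stain at harvest, gating against parental cells.

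I recommend proceeding in complete medium once it passes that check. If neither medium does, he should extract RNA soon after sorting.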